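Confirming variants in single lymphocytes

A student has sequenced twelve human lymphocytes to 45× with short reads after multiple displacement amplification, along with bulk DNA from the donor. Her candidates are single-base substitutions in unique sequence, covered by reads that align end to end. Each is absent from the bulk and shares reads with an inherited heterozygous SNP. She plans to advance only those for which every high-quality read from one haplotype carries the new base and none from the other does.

Her rule suits these candidates. A mutation present in the cell should appear in all copies of its haplotype, whereas an error introduced during amplification usually leaves some unchanged copies.

Complete agreement becomes a costly demand when the variant is a deletion. Reads crossing the junction may be misplaced or wrongly clipped, so that they seem to support the reference. Deletion calling therefore allows one such read on the affected haplotype and compensates with a support threshold fitted to each cell.

Here the variants are substitutions, and the reads align uniquely along their whole length. There is no junction for the aligner to mishandle. A confident reference base on the mutant haplotype is real evidence against the candidate, and excusing it would mainly admit amplification errors.

She should proceed as planned. She collects the reads covering both sites, applies her normal quality filters, and groups them by SNP allele. Candidates with perfect agreement then go on to the usual check for sufficient read support, since a handful of reads can agree by chance.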